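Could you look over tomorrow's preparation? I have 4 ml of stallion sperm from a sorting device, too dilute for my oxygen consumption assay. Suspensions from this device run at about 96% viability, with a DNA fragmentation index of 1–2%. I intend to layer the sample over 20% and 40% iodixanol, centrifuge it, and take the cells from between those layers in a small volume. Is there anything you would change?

Go ahead with the 20%/40% gradient as planned. That interface causes trouble when a sample contains an appreciable share of dead or DNA-fragmented sperm, because they float on 40% iodixanol along with the intact ones. Such a sample needs an intervening 30% layer to separate the two. Your cells are already sorted and almost all alive and intact, so there is essentially no damaged population to remove. A cushion that gathers them is enough.

Mix 60% stock with isotonic buffer at 2:1 for the 40% solution and at 1:2 for the 20%. Put 2 ml of 40% in a 15 ml tube, cover it with 2 ml of 20%, and add your suspension. Spin at 1,000 × g for 20 minutes at room temperature, then draw off the band on the cushion in as little liquid as you can.

Recount the cells, since lighter ones may stay higher in the tube. Check viability and motility before the assay, as you would after any centrifugation.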